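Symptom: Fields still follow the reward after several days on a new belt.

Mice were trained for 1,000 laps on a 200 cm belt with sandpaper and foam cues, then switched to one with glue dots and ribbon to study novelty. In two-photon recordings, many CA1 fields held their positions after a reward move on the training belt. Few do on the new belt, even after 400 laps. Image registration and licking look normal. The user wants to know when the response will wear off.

Possible cause: It may not wear off with familiarity. The switch changed both novelty and environment order, and a second environment sharing the task can remain mostly goal-referenced after equal training. At 400 laps, either explanation is still open.

Action: Continue with a fixed reward to 1,000 laps. Then record about 100 laps, move the reward 100 cm, and record another 100. For fields reliable in both blocks, take the shorter distance around the belt between peaks. Score distances within w of zero as spatial, within w of 100 cm as goal-referenced, and the rest as intermediate, where w is the point at which fixed-reward shifts drop to chance.

Compare each mouse with its baseline from before the switch, since going back may not recreate it. Retest mice that never switched, and counterbalance belts in future cohorts.

Interpretation: Recovery points to novelty. A continuing excess over controls points to history, though it does not prove permanence. Keep the two trained belts separate in the analysis.

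Caution: Persistence has only limited tactile-belt support, and other labs' results are mixed. Confirm it with this retest before assuming it.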